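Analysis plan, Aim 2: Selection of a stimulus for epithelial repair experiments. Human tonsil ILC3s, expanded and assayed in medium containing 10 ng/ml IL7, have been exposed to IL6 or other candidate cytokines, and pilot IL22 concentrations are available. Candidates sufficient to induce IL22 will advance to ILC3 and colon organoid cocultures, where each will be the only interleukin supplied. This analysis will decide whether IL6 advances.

Ranking by vehicle-subtracted IL22 is customary, but could wrongly advance IL6, because any amplification by IL7 survives subtraction. Such synergy is unconfirmed in ILC3s, so we will test it first.

Washed cells will receive 0, 1, 10 or 50 ng/ml IL6, with and without IL7. We will calculate A = IL6 alone − vehicle and B = both − IL7 alone, per well and per viable cell. B − A estimates the interaction, and advancement will depend on A. If deprived cells die or stop responding to IL23, the decision will await a shorter assay.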